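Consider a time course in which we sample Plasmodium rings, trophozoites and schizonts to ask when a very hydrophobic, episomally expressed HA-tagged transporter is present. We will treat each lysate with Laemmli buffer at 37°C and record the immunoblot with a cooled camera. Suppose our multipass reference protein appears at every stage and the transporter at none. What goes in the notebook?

Don't write "not expressed" yet. In Plasmodium lysates, a very hydrophobic protein can go unseen after 37°C and show up after room-temperature incubation, while other multipass proteins look fine. We have that from informal experience with just one protein, and it is reason enough to spend another gel.

Take DNase-digested lysate from each stage, with protease inhibitors present. Add one volume of 2X Laemmli buffer and wait 45 minutes at room temperature. Include untagged parasites, and watch for weak bands below the predicted size too. Run that series before you say anything about stage or expression.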